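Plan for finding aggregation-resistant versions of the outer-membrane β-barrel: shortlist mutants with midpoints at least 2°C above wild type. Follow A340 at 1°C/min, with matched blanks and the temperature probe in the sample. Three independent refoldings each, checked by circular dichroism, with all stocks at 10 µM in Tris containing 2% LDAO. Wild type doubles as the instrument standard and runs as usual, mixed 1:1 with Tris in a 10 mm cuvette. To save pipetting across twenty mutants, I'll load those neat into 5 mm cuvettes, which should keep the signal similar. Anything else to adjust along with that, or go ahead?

Wild type, mixed 1:1 with Tris, is heated at 5 µM protein in 1% LDAO. The neat mutants are heated at 10 µM in 2% LDAO. Halving the path length roughly matches the amount of protein in the beam, but the proteins are still aggregating in different solutions.

Suppose several mutants come out 3°C above wild type. Could an unchanged protein do that? The probe sits in the sample, so different thermal lag in the two cuvettes is largely dealt with. Matched blanks cover detergent background, and three refoldings checked by circular dichroism make a lucky or misfolded preparation unlikely. Tris loses pH on heating, but does so similarly in both. That leaves the doubled detergent, which could well keep a membrane barrel soluble to a higher temperature. The detergent-to-protein ratio is preserved and both samples are far above the critical micelle concentration, which helps, but the concentration of micelles still differs, and I cannot assume that is worth less than 2°C.

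Now suppose no mutant passes. Turbidity during a ramp usually reflects an irreversible, kinetically controlled process, and doubling the protein can speed aggregation and lower the apparent midpoint. A useful mutant could therefore look ordinary. The protein and detergent effects might oppose each other, but nothing says they cancel, and replicates would simply reproduce any net offset.

Running an additional wild type neat in a 5 mm cuvette would make the comparison fair. Diluting all the mutants would too, but that means sixty dilutions, against three extra runs from wild-type refoldings already planned. Since the aim is a ranking against wild type, either shared condition will serve, and the neat one keeps the intended saving in pipetting.

So load the mutants neat, run each of the three wild-type refoldings neat in the same 5 mm cuvettes, and measure the 2°C cutoff from that midpoint. The usual diluted wild type should serve only as the instrument standard.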